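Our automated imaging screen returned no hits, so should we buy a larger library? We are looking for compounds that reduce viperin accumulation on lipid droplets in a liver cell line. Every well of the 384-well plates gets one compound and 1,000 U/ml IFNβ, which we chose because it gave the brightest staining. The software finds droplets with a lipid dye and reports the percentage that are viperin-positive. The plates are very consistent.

You picked the interferon dose for maximum brightness, which is where abundant viperin could hide partial inhibition. Your software compounds this by calling droplets positive even after substantial dimming.

Before buying anything, titrate IFNβ in vehicle wells, since the useful window must be found for each system. Rescreen a few plates on the rising portion, including the lowest dose with dependable signal, alongside your original dose. Keep the lipid-dye masks, but export background-subtracted viperin intensity per droplet from fixed, unsaturated exposures. Rank compounds by 1 − (compound mean / vehicle mean).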